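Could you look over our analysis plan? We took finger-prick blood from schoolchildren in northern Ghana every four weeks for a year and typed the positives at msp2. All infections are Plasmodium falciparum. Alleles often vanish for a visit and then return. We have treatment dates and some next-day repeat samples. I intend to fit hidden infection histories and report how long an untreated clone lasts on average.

Your plan suits these data. Such fits become seriously misleading when the model allows relapses of the same genotype, as it must for vivax. It can then explain one long infection as several short ones, so the estimate is only a probable lower bound. Your parasite is falciparum, which has no dormant liver stage, and your model needs no relapse term.

Give each allele an acquisition rate, and use Weibull durations with mean d, shape k and scale d/Γ(1+1/k). Include a per-sample detection probability to account for alleles that skip a visit. Base its prior on your next-day repeats, with 0.7 as a rough starting value. Sample the parameters together with infection and clearance times by MCMC, allowing for treatment and the prophylaxis that follows it.

Check convergence and recovery from simulated data as you normally would. Falciparum duration is generally recovered, although it can come out short if detectability is low or k is small. If those checks are satisfactory, report the posterior mean with its ordinary two-sided credible interval.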